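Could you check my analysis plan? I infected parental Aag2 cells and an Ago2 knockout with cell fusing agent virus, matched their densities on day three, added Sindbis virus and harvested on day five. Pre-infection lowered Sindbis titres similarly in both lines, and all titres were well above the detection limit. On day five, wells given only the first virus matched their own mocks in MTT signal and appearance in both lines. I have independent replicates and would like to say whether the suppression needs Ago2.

You can go ahead with the direct comparison. It becomes misleading when the first virus injures cells that lack RNA interference, because dying cells yield little challenge virus and can conceal the loss of true exclusion. Your day-five MTT readings and microscopy show that both lines were healthy at harvest, so that explanation does not apply.

1. For each line and replicate, calculate exclusion as log10(challenge-only titre / pre-infected titre).
2. Estimate the difference in exclusion between the lines, with a confidence interval. Your titres are clear of the detection limit, so the assay floor is not hiding a difference.
3. Beside each value, report relative viability as 100 × infected signal / mock signal for that line.

If the knockout retains exclusion and the interval rules out a meaningful loss, conclude that Ago2 is not required for this virus pair under these conditions. A wide interval would leave room for a partial contribution. You need no redesign, although a later harvest would call for viability readings on that later day.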